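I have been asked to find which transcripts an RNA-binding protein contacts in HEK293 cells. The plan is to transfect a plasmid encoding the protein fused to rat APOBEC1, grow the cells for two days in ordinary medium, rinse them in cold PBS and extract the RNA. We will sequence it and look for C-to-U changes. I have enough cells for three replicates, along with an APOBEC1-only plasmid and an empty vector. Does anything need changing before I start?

Rat APOBEC1 and PBS in the same protocol make me pause. Purified fusions of this enzyme, without cofactors, can lose all editing visible by Sanger sequencing at only 75 mM NaCl or at 25 °C. Labs differ on this, so if I were adding purified protein, I would edit at 37 °C in about 20 mM NaCl and check saltier and cooler reactions alongside.

But my fusion comes from a plasmid and does its editing inside living cells. Fusions expressed that way need no low-salt treatment. The PBS only arrives at harvest, when the edits have had two days to accumulate, and a rinse won't undo them. Diluting the medium would just stress the cells.

That leaves me with the ordinary job.

1. I will transfect three independent cultures each with the fusion, APOBEC1 alone and empty vector, and grow them at 37 °C in normal medium.
2. I will use parallel wells for a western blot, since a large difference in expression between the fusion and the free enzyme would distort the comparison.
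3. After two days I will rinse in cold PBS, lyse promptly, extract the RNA and treat it with DNase.
4. I will make stranded libraries and sequence them to similar depth. At each well-covered C, the edited fraction is the number of T reads divided by the sum of C and T reads, counted on the transcript's strand.
5. I will remove sites that also appear with empty vector, because these include genetic variants and recurring errors.
6. I will keep sites that recur across replicates and are edited more by the fusion than by APOBEC1 alone.

Success here wouldn't guarantee that a purified version works in physiological buffer, but nobody is asking for that. I will run the experiment as planned, with normal medium and the usual rinse.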